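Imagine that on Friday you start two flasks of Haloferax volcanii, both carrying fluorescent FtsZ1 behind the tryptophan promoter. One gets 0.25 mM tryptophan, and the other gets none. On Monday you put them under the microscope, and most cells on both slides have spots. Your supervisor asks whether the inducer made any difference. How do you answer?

You look at what each cell contains, because a little leaked protein is probably enough to score as positive. Fix the exposure, avoid saturation, and measure spot number, size and brightness above background. Expect several little spots without tryptophan, and one big one, around ten times brighter, with it. Now dilute both flasks and follow them for eighteen hours. The dim spots should be gone by about twelve. Bright ones that linger are probably aggregates, so cut back the induction. The evidence comes from just one fusion, which is why you check both brightness and timing yourself.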